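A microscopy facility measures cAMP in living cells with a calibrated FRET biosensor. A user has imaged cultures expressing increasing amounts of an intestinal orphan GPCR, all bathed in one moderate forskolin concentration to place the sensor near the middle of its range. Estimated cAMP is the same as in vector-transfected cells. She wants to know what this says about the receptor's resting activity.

Steady cAMP reflects synthesis balanced against breakdown. To a first approximation, receptor amount R changes it by R × [S(F) − I(F)], where S and I are Gs stimulation and Gi inhibition at forskolin level F. Wherever S equals I, every receptor dose gives zero, however sensitive the sensor.

Low background favors S and high background favors I, so image at zero, submaximal and high forskolin against matched vector. Reversal is not guaranteed, so also remove each term. Pertussis toxin blocks Gi/o, exposing S, and Gαs/olf knockout exposes I, provided forskolin still works.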